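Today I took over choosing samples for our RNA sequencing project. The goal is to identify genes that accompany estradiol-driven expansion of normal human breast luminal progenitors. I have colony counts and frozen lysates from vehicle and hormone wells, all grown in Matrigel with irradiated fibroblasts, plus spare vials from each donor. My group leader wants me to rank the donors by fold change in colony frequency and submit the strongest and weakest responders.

I must first remeasure the response in gels without fibroblasts. Those cells can push progenitor frequency to nearly twice its starting value on their own, leaving little visible estradiol effect. Ranking our existing ratios could mean paying to sequence donors separated mostly by noise.

I'll preculture and sort the spare cells, record input frequency, and place 50,000 on each 50 µL gel so they can persist unsupported. Everything will be phenol red-free. A week with pituitary extract will precede an extract-free week of vehicle or 10 nM estradiol, with 500 nM fulvestrant controls. After identical colony assays on feeders, I'll rank donors by treated over vehicle frequency and take RNA from matching new gels.

Before submitting, I want a 24-hour check of PGR, GREB1, H19 and ESR1 in steroid-deprived spares, possibly with another sample on treatment day seven. Estradiol tends to induce PGR, but no donor gets labeled unresponsive on PGR and TFF1 alone.

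This behavior isn't settled across laboratories. I'll try one donor with and without fibroblasts, at the same epithelial density, before thawing the rest.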